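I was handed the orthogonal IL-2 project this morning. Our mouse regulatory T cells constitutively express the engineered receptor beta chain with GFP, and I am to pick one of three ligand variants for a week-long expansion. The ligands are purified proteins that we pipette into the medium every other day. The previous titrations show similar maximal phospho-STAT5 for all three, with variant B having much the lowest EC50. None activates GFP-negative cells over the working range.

I should start by ranking the ligands on their soluble potency within the selective range, and that puts B first.

Is there any reason to distrust that order? There would be if the cells made the cytokine tethered to its own receptor. In that arrangement a potent variant can sit near the starved baseline while a weak one supports growth, possibly because early binding removes receptors. I would then want weak variants crossed with several linkers. But our cells make only the receptor, and the ligand arrives by pipette. The titrations measured the same format that we will use, so they are the right guide. A weaker variant would just require more protein.

I will use B at a few doses around the start of its plateau, on our normal feeding schedule, with unfed and native IL-2 wells for comparison. At the end of the week I will count viable GFP-positive cells, check Foxp3, and keep the lowest dose that gives full expansion without supporting the untransduced cells.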